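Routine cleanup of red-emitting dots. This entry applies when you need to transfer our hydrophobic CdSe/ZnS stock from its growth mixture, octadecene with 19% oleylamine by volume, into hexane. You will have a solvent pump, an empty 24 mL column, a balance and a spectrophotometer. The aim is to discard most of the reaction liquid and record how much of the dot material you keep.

1. Pack 70–110 μm octadecyl-silanized nonporous glass beads, because crude won't wet untreated glass under methanol.
2. Measure the volume that flushes out 99.5% of a dye pulse. This volume, VE, sizes the washes.
3. Condition with methanol, then load 2 mL of crude with methanol at 10 mL/min. The oil remains a separate phase and the dots stay on the column. Don't substitute ethanol just because it precipitates them. Its agglomerates don't visibly stick to flat slides, and it is unproven for loading beds.
4. Wash with 2 VE of methanol, which removes more impurity than 1 VE.
5. Follow with 0.5 VE of ethanol, which mixes better with oil and ligands. This order and length work, though they may not be essential.
6. Elute with hexane, using fluorescence to locate the product.
7. Calculate recovery from dilution-corrected first-exciton absorbance times volume, and removal as dried waste mass divided by crude mass. Expect about 80% for each.
8. Check the first run's waste for dots to confirm capture. If the column retains them, process the remaining stock in 2 mL portions.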